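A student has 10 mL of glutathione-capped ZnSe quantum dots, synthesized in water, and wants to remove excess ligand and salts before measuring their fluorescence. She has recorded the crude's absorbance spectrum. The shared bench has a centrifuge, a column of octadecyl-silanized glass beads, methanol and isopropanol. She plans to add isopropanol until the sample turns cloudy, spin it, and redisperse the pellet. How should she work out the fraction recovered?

These dots were made in water, so there is no oil phase. Methanol loading matters when dots in octadecene must be held on hydrophobic beads, where an oil film sticks and bare precipitates do not. Her crude forms no such film, and centrifugation collects aggregates without needing adhesion. She should precipitate, spin and redisperse in water as planned.

Because absorbance is proportional to concentration, absorbance times volume is proportional to the amount of dots. Recovery therefore equals that quantity for the product divided by that for the crude, using dilution-corrected first-exciton readings.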